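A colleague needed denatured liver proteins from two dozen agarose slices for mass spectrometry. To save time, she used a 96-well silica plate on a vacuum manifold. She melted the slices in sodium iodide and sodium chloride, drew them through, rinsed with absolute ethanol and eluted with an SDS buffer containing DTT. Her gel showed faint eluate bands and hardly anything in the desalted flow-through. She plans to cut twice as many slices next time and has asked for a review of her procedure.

Her DTT arrives too late. The nearly empty flow-through suggests that the protein bound and stayed on the silica, so extra slices would mostly feed the same loss. Heating may oxidize protein into crosslinked aggregates, and reducing eluent alone does not rescue it. She should add fresh DTT or β-mercaptoethanol to about 1% before melting, keeping final concentrations of 5 M NaI and 1 M NaCl. The mechanism is unproven and the gain uncertain, so she should first compare equal known loads on her plate, melted with and without thiol.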